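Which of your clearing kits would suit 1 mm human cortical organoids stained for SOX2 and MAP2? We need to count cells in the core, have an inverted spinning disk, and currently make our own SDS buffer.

I don't sell kits, but for these organoids I'd choose CUBIC-L followed by CUBIC-R+, available from TCI. It needs no hydrogel and works with many antibodies. Your own SDS buffer may also be enough, so compare it before buying much.

I'd start with this protocol:

1. Fix in 4% PFA overnight at 4°C, then wash well in PBS.
2. Delipidate in half-strength CUBIC-L for several hours, then full strength for one to two days at 37°C. Alongside, try hydrogel-embedded organoids in SDS for 12, 24 and 48 hours. Don't wait for transparency, since excessive treatment can weaken deep labeling.
3. Wash for a day, then block overnight in PBS with 0.2% Triton, 5% donkey serum and azide.
4. Rock in primaries for three to four days, starting around 1:100 to 1:200, then in secondaries for two to three days, washing for a day after each. Put SOX2 in far red and add a nuclear dye. MAP2 is abundant and may need replenishing.
5. Postfix briefly in 1% PFA, wash, and equilibrate in half-strength and then full CUBIC-R+ overnight.
6. Mount directly against a #1.5 coverslip with a spacer, and image at about 2 µm steps.

Your microscope may be the tighter limit. Reaching the core takes over 500 µm of working distance, more if the organoid swells, which excludes most oil objectives. Use a long working distance 20x or 25x lens suited to an index near 1.52. Pinhole crosstalk also adds haze at depth, so if nuclei merge, use a point scanning confocal or cut 200 to 300 µm slices.

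If you prefer to avoid swelling, ethanol dehydration and ethyl cinnamate after staining is cheap and shrinks the sample, though it attacks some plastics.

Validate your counts against central cryosections from the same batch. Organoids this size often have necrotic cores, so missing SOX2 may be real. Count MAP2 cells only where staining surrounds a nucleus.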